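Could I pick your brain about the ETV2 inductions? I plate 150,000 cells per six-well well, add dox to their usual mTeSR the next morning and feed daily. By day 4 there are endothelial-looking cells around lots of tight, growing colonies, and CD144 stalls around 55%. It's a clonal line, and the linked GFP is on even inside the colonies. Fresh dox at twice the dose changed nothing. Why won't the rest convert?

Most likely it's sparse seeding plus the mTeSR, which probably lets unconverted cells keep growing as colonies. GFP inside the colonies argues against silencing or insufficient dox. I'd try these in order:

1. Rinse and switch to plain DMEM/F12 with 1 µg/ml dox, changed daily. Insulin lowers conversion, so avoid Advanced DMEM/F12, E6, ITS and standard B-27.
2. Seed evenly as single cells at about 2 million per well with overnight Y-27632, so they're nearly confluent at induction. Numbers fall in plain medium, so expand afterwards.
3. If it still stalls, give two days of about 6 µM CHIR99021 in your usual differentiation base before dox to prime mesoderm.

Clones differ, so run one plate comparing both media at 1, 2 and 3 million per well. Read CD144 at 72 hours, aiming for over 90%, and stain for OCT4, which I'd expect in those colonies. Meanwhile, CD144 beads can rescue your current cultures.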